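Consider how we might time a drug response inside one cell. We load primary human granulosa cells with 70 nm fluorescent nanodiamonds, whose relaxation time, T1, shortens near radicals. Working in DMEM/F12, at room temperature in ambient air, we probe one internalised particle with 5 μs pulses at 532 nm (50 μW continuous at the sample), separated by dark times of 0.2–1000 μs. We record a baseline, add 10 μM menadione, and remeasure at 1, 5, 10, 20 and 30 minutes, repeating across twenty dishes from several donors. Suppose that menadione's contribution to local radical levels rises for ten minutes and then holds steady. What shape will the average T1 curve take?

Radicals near the diamond add magnetic noise, increasing its relaxation rate, 1/T1. A rising radical level should therefore shorten T1, and a steady level should hold it there. Because the sensor responds reversibly, it does not keep accumulating signal once the level stops rising.

The laser could add a drift through heating or photochemistry. However, 5 μs pulses separated by dark times extending to 1000 μs reduce 50 μW to roughly a few microwatts on average. Heating is negligible, and cellular flavins absorb weakly at 532 nm. Photodamage would have to rival deliberate redox cycling by menadione to reshape the curve, which is unlikely at this exposure.

Time outside the incubator also deserves consideration. Cooling by several degrees changes intrinsic T1 only modestly, tending to lengthen it, and the baseline is already taken at room temperature. Bicarbonate-buffered medium becomes more alkaline in air, but the particle is inside a cell that buffers its own pH. Over half an hour, a small drift is more plausible than a second large radical response. A vehicle-only time course would measure it.

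The average T1 should thus fall from baseline through the 1, 5 and 10 minute readings, then remain at a lower plateau at 20 and 30 minutes. The decline need not be linear, and the time needed to acquire each reading will round off the bend. Normalising each particle to its own baseline will show this shape most clearly.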